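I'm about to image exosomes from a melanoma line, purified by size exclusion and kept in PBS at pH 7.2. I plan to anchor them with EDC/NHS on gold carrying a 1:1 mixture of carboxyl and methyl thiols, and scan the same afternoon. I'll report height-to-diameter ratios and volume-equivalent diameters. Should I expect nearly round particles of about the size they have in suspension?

I would expect neither. You will be seeing something soft after it has bonded to something hard, so its dimensions partly reflect that encounter. Adhesion can spread a soft body, and if it also breaks some or holds only a subset, the ones left to measure no longer represent the sample.

Your monolayer probably pulls membranes flat through hydrophobic contact and direct amide anchoring, and tumor exosomes are thought to be especially soft. Look for heights around 0.4 of the diameter, sparse coverage and few large particles. You could easily describe your melanoma vesicles as small discs when they are nothing of the kind.

Use poly-L-lysine/glutaraldehyde on mica instead. People avoid it for fear that the polycation will spread vesicles, yet it captures more and keeps them taller. The gold roughly halves the volume-equivalent diameter, possibly by rupture or selective capture, so that calculation won't save you. Give fresh mica 30 minutes with 0.01% poly-L-lysine, 30 with 0.2% glutaraldehyde and 30 with 15 µL of sample, rinsing with PBS after each. As the evidence is slim, check your sizes by electron microscopy. Even on mica, expect a ratio near 0.6, and report it as the immobilized shape.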